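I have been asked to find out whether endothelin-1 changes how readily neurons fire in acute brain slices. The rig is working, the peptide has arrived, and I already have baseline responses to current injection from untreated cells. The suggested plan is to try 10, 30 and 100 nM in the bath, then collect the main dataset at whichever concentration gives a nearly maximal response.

Before choosing a dose, I should ask what else in a slice responds to this peptide. Its blood vessels do. At 1 nM or more, their constriction can destabilize a recording, probably by moving tissue, and spikes can disappear. Picking the largest response could mean picking the worst artifact. Vehicle would not expose it, and an antagonist would protect the vessels along with the neurons.

So the vessels must set my ceiling. I will pilot 50, 100 and 200 pM in separate fresh slices, imaging a large nearby vessel before and throughout application. I will keep the highest concentration with no narrowing, no movement and series resistance within 15% of baseline for 30 minutes. That will probably be around 200 pM.

Only then will I compare firing and threshold current against time-matched vehicle, confirming that strong steps still evoke spikes. The suggested ceiling comes from limited amygdala evidence, so my own imaging has the final say. In another region, the receptor and even the direction of the effect could differ.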